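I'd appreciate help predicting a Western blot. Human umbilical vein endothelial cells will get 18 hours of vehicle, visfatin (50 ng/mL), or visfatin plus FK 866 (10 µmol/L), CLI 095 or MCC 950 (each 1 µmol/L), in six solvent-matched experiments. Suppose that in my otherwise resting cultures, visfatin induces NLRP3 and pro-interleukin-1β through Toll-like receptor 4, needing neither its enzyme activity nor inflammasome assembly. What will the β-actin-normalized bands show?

The antibodies report how much protein has accumulated, so I am looking at priming, which doesn't require an assembled inflammasome. CLI 095 blocks Toll-like receptor 4 signalling, FK 866 blocks visfatin's enzyme activity, and MCC 950 blocks NLRP3 activation without removing the protein.

Could the inhibitors move the baseline enough to fool me? Resting cells have little pro-interleukin-1β and modest NLRP3, so CLI 095 has little background to remove, and MCC 950 has little ongoing processing to prevent. FK 866 will lower cellular NAD over 18 hours, but it would have to impair protein synthesis or viability substantially to erase induction. A small effect is more plausible. Inhibitor-only lanes would help if that lane surprises you.

Endotoxin in recombinant visfatin could give the same pattern. At 50 ng/mL, a low-endotoxin preparation should contribute too little, and it wouldn't alter the prediction under your supposition.

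I expect visfatin to raise both normalized bands, NLRP3 at about 118 kDa and pro-interleukin-1β at about 31–35 kDa. CLI 095 should bring both back near vehicle, where pro-interleukin-1β may be barely detectable. With FK 866 or MCC 950, both should stay elevated at roughly the visfatin-alone level.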